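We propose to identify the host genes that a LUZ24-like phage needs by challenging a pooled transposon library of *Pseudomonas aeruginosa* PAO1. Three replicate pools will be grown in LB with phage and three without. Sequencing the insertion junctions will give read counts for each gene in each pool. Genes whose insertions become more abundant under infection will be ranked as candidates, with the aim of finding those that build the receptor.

**Rationale.** Receptor mutants become enriched only if the phage suppresses the rest of the pool. Some LUZ24-like phages multiply on PAO1 in LB but kill too weakly to select resistant cells, so an LB screen could miss the receptor entirely. In acetate minimal medium they clear the strain and select mutants lacking the receptor, Psl. This is known for two closely related phages in one PAO1 background. We expect it to matter for a pooled screen too, but results differ between labs, so we will check our own system.

**Steps.**

1. We will grow the library's parent in LB and in MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride. Triplicates will start at 10⁵ CFU/mL, with and without one phage per cell, and OD600 will be read hourly for 24 hours at 37°C.
2. A medium will qualify if infected cultures stay clear or lyse while controls grow, regardless of later regrowth. This establishes killing, but neither its cause nor the identity of survivors. Low surface Psl may account for weak killing in LB, but growth rate and O-antigen shielding are also possible, so Psl levels will not guide the choice.
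3. We will grow the library to OD600 0.5 in the chosen medium. Starting from about 10⁵ cells and 10⁸ PFU per 200 µL, we will scale up to cover the library and shake at 37°C for 36–48 hours.
4. Phage-free pools will use the same medium, so that nutritional effects are not mistaken for resistance. Genes will be ranked by the log₂ ratio of normalised counts in infected and control pools.
5. Leading candidates will be retested individually for resistance, adsorption and complementation, since resistance need not mean receptor loss.

**Decision.** We will start in LB if it qualifies and try other conditions if neither medium does. If only acetate qualifies, the screen will run in acetate.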